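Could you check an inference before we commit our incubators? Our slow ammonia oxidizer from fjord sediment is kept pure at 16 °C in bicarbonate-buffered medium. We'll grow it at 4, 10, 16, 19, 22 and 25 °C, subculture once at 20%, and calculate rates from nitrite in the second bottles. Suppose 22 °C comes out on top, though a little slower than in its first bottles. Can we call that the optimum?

Your design assumes that adjustment to a new condition is finished after a fixed, short interval. Two successive readings can't tell you whether something has settled or is partway down a slope. Where stress acts gradually, a failing population may stay ahead of a healthy one for some time.

Two passages at your dilution amount to fewer than five doublings. The small drop at 22 °C might be scatter, or it might begin a long decline, probably from heat damage building over generations. In that case your optimum would be too warm, and the best lasting growth might be at 19 or even 16 °C. For now, 22 °C would be only a candidate.

One subculture doesn't guarantee an acclimated rate. At least one cold-adapted ammonia oxidizer grows fastest at first where it can't keep up the pace, and goes on slowing past passage two. Continue the 19, 22 and 25 °C lines in triplicate beside the 16 °C control through a third passage at minimum, and further if the direction is unclear. Keep the dilution and the nitrite level at transfer constant. Exclude any line whose rate or final nitrite continues to sink relative to the control, and name the fastest steady one as the optimum. These transfers can run while you wait for the cold bottles, which need about a year in your schedule.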